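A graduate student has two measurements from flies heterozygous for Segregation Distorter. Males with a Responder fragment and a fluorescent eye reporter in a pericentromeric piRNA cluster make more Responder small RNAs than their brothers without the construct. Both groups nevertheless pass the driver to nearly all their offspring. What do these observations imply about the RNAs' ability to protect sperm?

Write the added RNA as R = A + I, where A is active and I is inactive. Sequencing estimates R, whereas protection depends on A. For a small change, the reduction in drive is roughly bA, with b the protection per active molecule.

Unchanged drive thus allows either b = 0 or A = 0, however large R is. More offspring only sharpen the estimate of the product. The second solution is plausible because a strong reporter promoter may misdirect the cluster's transcripts, although that mechanism is untested and evidence for interference is slight.

To separate the solutions, remove the reporter. Use Cre if loxP sites flank it, then cross Cre out, or otherwise edit it away. Check by PCR that only the reporter was lost. Remeasure RNAs and drive in matched parental, marked, and excised males. Protection appearing only after excision points to masking.

If b is positive, extra active RNA from native Responder should also protect. Kipferl loss tests this prediction only if replicated sequencing shows those small RNAs rising in testes of the scored genotype. Even then it is merely supporting evidence, since other repeats respond too.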